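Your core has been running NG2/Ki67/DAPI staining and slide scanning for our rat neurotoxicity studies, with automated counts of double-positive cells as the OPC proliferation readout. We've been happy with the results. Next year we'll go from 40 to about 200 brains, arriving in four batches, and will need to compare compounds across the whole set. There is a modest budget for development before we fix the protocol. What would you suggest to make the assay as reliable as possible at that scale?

I'd spend the budget mainly on confirming that the counted cells are OPCs and controlling drift between batches. Dividing microglia can label for NG2 and stay branched, even without a lesion, so a compound that stimulates them could appear to increase OPC proliferation.

1. Pilot adding Iba1 on existing control and treated brains. Use confocal stacks to measure the fraction of NG2+/Ki67+ cells that are Iba1+ in each group and region. Also try Olig2 or Sox10, which makes it easier to assign Ki67 nuclei to OPCs and excludes NG2+ pericytes, microglia and macrophages. Keep a nuclear marker or Iba1 exclusion in the final panel, since new compounds may behave differently.
2. Balance the design. Include concurrent vehicle controls in every batch, spread each compound across batches where possible, and repeat one reference compound throughout.
3. Standardize collection. Fix the age, time of day, perfusion, postfixation time and section levels, because NG2 is sensitive to overfixation.
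4. Reserve single antibody lots, and include sections from the same reference brains in every run. Store these in cryoprotectant at −20°C and set acceptance limits beforehand.
5. Validate the automated counts against blinded manual counts, including damaged tissue, then lock the scanner settings and analysis version. Use the expanded panel, or both counts could include the same microglia.
6. Use the existing 40 brains to estimate variation and choose animal and section numbers.

Report the percentage of OPCs that are Ki67+ alongside total OPC density, with animal as the unit and batch in the model. If money is tight, prioritize the extra marker, balanced design and reference sections, as these need to be in place from the first batch.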